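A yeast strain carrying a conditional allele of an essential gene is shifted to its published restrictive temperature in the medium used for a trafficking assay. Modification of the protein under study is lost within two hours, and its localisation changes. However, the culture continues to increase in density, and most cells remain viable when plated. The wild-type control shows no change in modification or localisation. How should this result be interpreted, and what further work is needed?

The result suggests that the modification and normal localisation depend on the gene, but inactivation may be partial. Continued growth does not undermine it: density can rise for hours after an essential function stops, and many conditional alleles are reversible, so cells recover when plated at permissive temperature. Modification may also need more activity than growth does.

I would do the following, in order.

1. Follow cell number and budding for eight hours, and spot both strains on assay medium and unbuffered YPD at both temperatures. A plateau indicates delayed arrest. Sustained growth only on assay medium indicates rescue by the medium, which need not restore every function. Osmotic support can cause this, as can YPD buffered to pH 5 for glc7-12 and rsp5-1. Growth on both calls for checking the temperature and genotype, then trying a fresh isolate or another 1 to 2°C.
2. Restore the wild-type gene on a low-copy plasmid. Rescue of both phenotypes excludes a background mutation.
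3. Sample at 0, 15, 30, 60 and 120 minutes, including unshifted mutant, total protein levels and a known target. Early loss favours a direct role, although mislocalisation occurring first could itself explain it.
4. Shift back and look for recovery.

If the allele remains leaky, confirm by auxin-induced depletion. To claim that the modification controls localisation, you will also need a version of the protein that cannot be modified.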